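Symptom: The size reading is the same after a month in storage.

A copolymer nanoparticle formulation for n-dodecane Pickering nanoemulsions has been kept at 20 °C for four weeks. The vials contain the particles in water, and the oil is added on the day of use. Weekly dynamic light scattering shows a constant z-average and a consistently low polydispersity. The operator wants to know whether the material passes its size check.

Most people would first compare the latest reading with the original and accept the batch if they agree within repeatability. That is correct here. A flat z-average can mislead in stored nanoemulsions, where slightly soluble oil migrates between droplets and broadens the distribution, making analytical centrifugation necessary. These vials hold no oil, so there are no droplets to ripen. The ordinary concern for a particle stock is aggregation, to which light scattering is very sensitive. Log the z-average and polydispersity, pass the stock and proceed to emulsification.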